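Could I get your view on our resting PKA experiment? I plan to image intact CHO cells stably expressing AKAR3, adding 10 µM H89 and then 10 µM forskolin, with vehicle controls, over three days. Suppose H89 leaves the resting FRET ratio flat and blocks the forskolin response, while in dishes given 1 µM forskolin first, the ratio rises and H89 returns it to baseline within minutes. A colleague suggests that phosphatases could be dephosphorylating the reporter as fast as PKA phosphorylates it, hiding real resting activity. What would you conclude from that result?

The colleague's suggestion can be tested against the kinetics. A steady FRET ratio always means that phosphorylation and dephosphorylation are balanced, but what matters is how much reporter is phosphorylated at that balance. If resting PKA maintained an appreciable phosphorylated pool, H89 would remove the input while phosphatases kept working, and the ratio would fall. The reversal after forskolin shows that such a fall is visible within minutes in these cells. Phosphatases could therefore hide only activity so weak, relative to their own, that almost no reporter stays phosphorylated. That is an ordinary detection limit.

Inadequate inhibition is also unlikely, although H89 competes with abundant cellular ATP. The same treatment both prevents and reverses stimulated activity, so it should suppress weaker resting activity too. The forskolin rise also shows that the reporter is not already saturated.

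The reasonable conclusion is that these CHO cells have little or no resting PKA activity detectable by AKAR3, while their PKA remains readily activatable. This does not establish zero turnover or exclude small local pools, but rapid dephosphorylation is not concealing a substantial level of PKA-dependent reporter phosphorylation.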